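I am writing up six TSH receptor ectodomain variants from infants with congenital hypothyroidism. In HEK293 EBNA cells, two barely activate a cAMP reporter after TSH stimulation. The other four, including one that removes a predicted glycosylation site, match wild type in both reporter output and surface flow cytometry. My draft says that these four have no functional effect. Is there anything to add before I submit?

Both of your measurements come from receptor that one particular cell type has folded and exported. Yours is a protein-production line, which may handle a marginal protein that a thyroid cell cannot. Signalling and surface staining could therefore both look normal for a defective variant. The evidence for this is slight and the mechanism unproven, but you can test it directly.

Repeat all four, especially the glycosylation variant, in a thyroid-derived line with little endogenous TSH receptor and in an unrelated non-production line. Keep the constructs, reporter, timing and flow cytometry the same, and first establish a wild-type response at subsaturating DNA.

Run empty vector, benign variants and a binding mutant alongside. Add a mild folding mutant if you can, and accept no normal calls from a line that misses it.

After correcting for transfection, score (variant − empty vector)/(wild type − empty vector) against each line's controls. Keep your sentence only for variants that pass in both new lines. Failure in both means damaging, and a split means host-dependent. Until then, write "no defect detected in HEK293 EBNA cells".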